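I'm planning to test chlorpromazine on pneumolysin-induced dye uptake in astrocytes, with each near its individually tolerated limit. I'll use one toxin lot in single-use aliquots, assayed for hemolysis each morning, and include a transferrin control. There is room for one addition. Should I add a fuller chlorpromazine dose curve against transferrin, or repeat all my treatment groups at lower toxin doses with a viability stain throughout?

Drifting toxin activity is the usual anxiety, and your daily assay covers it. The gap is that your evidence of tolerance comes from single treatments. Two burdens on one membrane may exceed what it can withstand, and no refinement of a control lacking one of them will show this.

More transferrin wells would thus miss what happens in glia as pneumolysin rises: chlorpromazine goes from inhibiting uptake to increasing cytotoxicity without inhibiting it. Probe leakage or membrane repair might supply the extra signal. You would have a thoroughly validated drug and a misleading reason to discard its pathway.

Choose the lower doses, and make the stain propidium iodide. Count positive and total cells during the uptake window for vehicle, each agent and, above all, the pair. Halve the toxin successively until the drug adds no damage and fewer than about 5% of cells stain. Provided that toxin still stimulates uptake there, that is where to judge inhibition.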